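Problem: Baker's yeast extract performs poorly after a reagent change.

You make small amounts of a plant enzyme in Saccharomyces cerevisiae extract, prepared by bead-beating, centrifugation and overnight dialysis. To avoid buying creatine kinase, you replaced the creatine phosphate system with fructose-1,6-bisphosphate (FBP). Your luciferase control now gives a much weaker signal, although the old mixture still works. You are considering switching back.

Likely cause: FBP supplies energy only through the extract's glycolysis, and some small molecules supporting that process probably left in the dialysis buffer. The old mixture brings its own ATP-regenerating enzyme, so its success does not show that glycolysis is intact.

Remedy: Make a fresh batch and reserve part immediately after centrifugation. Dialyse the remainder as before. Give each preparation each energy source, initially at 20 mM with extract at 35% of the volume, and measure the same luciferase against controls without template. Do this even if you have already tried NAD and phosphate, which do not look like an adequate replacement for skipping dialysis. Avoid adding NAD routinely to the reserved portion, as it can be inhibitory. Balance magnesium, buffer and nucleotides for each source before judging.

What to expect: In Pichia, undesalted extract can put FBP ahead at roughly twice the creatine phosphate yield, though that estimate is tentative. FBP can power Saccharomyces extract, but it has not been shown to be superior there. Change over only if it performs at least equally in several of your own batches.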